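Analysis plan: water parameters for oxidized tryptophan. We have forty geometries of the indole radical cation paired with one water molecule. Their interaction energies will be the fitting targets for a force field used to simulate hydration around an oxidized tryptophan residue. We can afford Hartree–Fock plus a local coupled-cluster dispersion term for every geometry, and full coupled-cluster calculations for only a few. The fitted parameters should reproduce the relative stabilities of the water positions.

The targets will be HFLD energies with an unrestricted Hartree–Fock (UHF) reference term:

ΔE_int = E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp

The UHF difference will be counterpoise corrected. Quasi-restricted orbitals (QROs) will supply E_disp alone, because only dispersion requires a restricted determinant. Reusing the QRO energies for the Hartree–Fock term would look consistent, but for hydrated aromatic radical cations it tends to add several tenths of a kcal/mol of error, which the force field would inherit. Poor UHF-based MP2 results will not alter this choice, since that failure does not carry over to HFLD.

We will record ⟨S²⟩ for every complex and cation. A departure from 0.75 of more than about 0.2, a warning level rather than a calibrated cutoff, will prompt us to compute QRO and restricted open-shell totals too.

Because differences between water positions matter, we will use TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation. The evidence favoring UHF covers few systems, so before fitting we will check a representative geometry, and any where the references disagree, against DLPNO-CCSD(T).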